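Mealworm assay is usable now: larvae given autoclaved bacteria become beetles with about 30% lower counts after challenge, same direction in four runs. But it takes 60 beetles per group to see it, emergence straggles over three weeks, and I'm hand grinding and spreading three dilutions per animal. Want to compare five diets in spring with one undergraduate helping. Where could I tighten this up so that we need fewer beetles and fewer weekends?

I'd tackle plating and scheduling first, since detecting diet differences in a 30% effect will probably take more beetles.

1. Bead-beat in batches, dilute by multichannel and spot 10 µl drops, fitting each animal's series in one row. Validate against your current method first.
2. Start with weight-matched larvae and sex the pupae. Collect adults Monday, Wednesday and Friday, then challenge at a fixed age window early each week.
3. Reanalyse your four runs as log counts with run, plus sex, weight and age if recorded, then simulate power for the diet by priming interaction.
4. Pilot two challenge doses and two sampling times, because doubling the log difference roughly quarters the beetles needed. Also try injecting larvae with live bacteria or undegradable microspheres, as a stimulus that outlasts metamorphosis may protect better, though that's uncertain in mealworms. Count a marked challenge strain on selective plates to exclude carryover.

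Include every diet, primed and control, in each weekly block. If numbers remain unmanageable, compare only the two most contrasting diets.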